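A missing phase in an enzyme's fluorescence trace is easily mistaken for a missing reaction step. However, a shape change can raise the signal while product release lowers it at the same rate, and this probably masks some steps. Any total can hide a response when its components behave differently. Users of our behaviour facility face a related choice.

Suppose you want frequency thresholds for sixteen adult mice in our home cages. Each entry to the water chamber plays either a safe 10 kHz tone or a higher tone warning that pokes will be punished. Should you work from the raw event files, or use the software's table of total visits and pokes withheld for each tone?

The table also merges different processes, letting one obscure the other. Decisions about drinking are the step you want to see. Laid over them are momentary visits, probably made with no aim of drinking. These dilute the signal instead of cancelling it: they add withholding to both tones, so false alarms increase, d′ decreases and thresholds come out too large.

We recommend the raw files. Make a histogram of safe-visit durations, ideally from before conditioning, and locate the narrow pokeless peak. Before calculating d′, set one cutoff covering it, and remove shorter visits irrespective of tone or response. Some rapid exits are real escapes from the warning tone, so publish the unfiltered thresholds beside the filtered ones.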